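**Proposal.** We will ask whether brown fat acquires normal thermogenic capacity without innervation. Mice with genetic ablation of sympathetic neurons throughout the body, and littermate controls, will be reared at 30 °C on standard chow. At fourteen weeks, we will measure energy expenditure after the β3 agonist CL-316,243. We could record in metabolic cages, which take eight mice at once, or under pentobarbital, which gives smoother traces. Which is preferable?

**Review.** Your question concerns one organ, but your manipulation touches many. When several functions depend on the same equipment, disabling it makes the function of interest look responsible for everything. Pharmacologists face this with an inhibitor of the kinase S6K1: it blocks catalysis but may also deplete a form of the protein with a separate job, so its effects cannot simply be credited to catalysis.

Your ablation also takes away sympathetic drive to the heart and vessels. The agonist bypasses the missing nerves to fat, but oxygen must still get there. Under pentobarbital, such mice can respond very poorly despite normal brown fat, probably because they cannot offset cardiopulmonary depression. Equal dosing will not cancel this, and you could wrongly report that the tissue needs nerves to mature.

Please use the cages, with the mice awake. Control noise with 90 minutes of acclimation at 33 °C and a preliminary saline injection. After a fixed settling interval, give 1 mg/kg agonist subcutaneously, average roughly minutes 40–180, and subtract the settled baseline. Budget also for respirometry of fresh brown fat suspensions, to test any deficit independently of the circulation.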